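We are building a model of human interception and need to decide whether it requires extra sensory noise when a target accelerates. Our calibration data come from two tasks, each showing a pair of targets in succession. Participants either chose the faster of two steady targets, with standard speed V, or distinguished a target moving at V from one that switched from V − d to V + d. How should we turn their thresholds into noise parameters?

Calculate noise from d = v_end − V, and compare d/V with the ordinary Weber fraction, Δ/V.

Suppose each speed estimate carries independent Gaussian noise σ. Ordinary discrimination subtracts two estimates, giving d′ = Δ/(√2σ). Comparing final speeds likewise gives d′ = d/(√2σ). Comparing within-target changes takes four estimates, giving d′ = 2d/(2σ).

At matched accuracy, identical noise therefore predicts d/Δ of 1 or 0.71. The full step is then 2Δ or 1.41Δ, which your model would mistake for extra noise. Dividing by V − d worsens this. Add an acceleration cost only if d/Δ reliably exceeds 1.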